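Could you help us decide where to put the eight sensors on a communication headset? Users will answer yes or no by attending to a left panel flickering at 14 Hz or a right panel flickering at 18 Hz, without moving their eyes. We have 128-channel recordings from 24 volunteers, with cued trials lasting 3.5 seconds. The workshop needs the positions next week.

Place the sensors where attention changes the signal. The strongest response is usually contralateral to a panel, but the change can be ipsilateral, so a headset built around the peaks, even pooled peaks, could omit the useful sites. How often this happens is uncertain, so let your recordings decide.

Remove the first 0.5 seconds, detrend, and Fourier transform. From the single-trial coefficients F, calculate evoked power, |mean(F)|², for every electrode, tag, and condition. Make each volunteer's attended-minus-unattended maps.

Then run a cluster-based permutation test over all channels, with neighbours linked across the midline. Threshold paired t-values at p < .05 and sum adjacent values sharing a sign. Build a null distribution from the largest absolute sum in each of at least 1,000 random sign flips of volunteers' whole maps. Keep clusters beyond its 97.5th percentile in absolute value, which corrects for two tags.

View the differences beside both condition maps, and choose sites within the clusters. Cluster edges are approximate and selection flatters performance, so validate the layout on volunteers excluded from choosing it.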